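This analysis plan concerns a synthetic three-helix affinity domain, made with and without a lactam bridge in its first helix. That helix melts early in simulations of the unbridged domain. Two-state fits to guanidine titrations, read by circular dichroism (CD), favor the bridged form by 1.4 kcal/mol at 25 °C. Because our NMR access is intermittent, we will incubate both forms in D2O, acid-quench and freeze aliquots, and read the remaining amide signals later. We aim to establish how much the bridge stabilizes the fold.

Our working expectation is a core rate ratio close to one. Direct conversion of the CD result predicts about tenfold slowing, which we regard as the probable maximum. CD registers the loss of any helix, whereas the slowest amides register the last structure to open. Bridging an independently melting helix can displace the titration, and leave it smooth, with little benefit to that structure.

We will proceed in five stages.

First, a pilot on the unbridged domain will identify the slowest amides and their half-life. It will also test whether helix one is weakly protected. Should that helix belong to the core, agreement with CD becomes more plausible.

Second, both forms will be quenched at 0.25, 0.5, 0.75, 1, 1.5, 2 and 3 times that half-life. Further aliquots at 10 and 30 times will cover a large effect. Very early aliquots will target amides beside the bridge, which may respond more than the core. Sites that exchange during handling will be recorded as unmeasured.

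Third, we will fit exponential decays, replicating until rate errors approach 5%, so that modest slowing can be distinguished from none. Labeling will use the buffer, pH and temperature of the titrations, and a dilution series will test for association.

Fourth, we will use pH dependence to check for the EX2 limit, where observed rates scale with intrinsic rates. We will then compute protection factors, PF = k_intrinsic/k_observed, and ΔΔG = RT ln(PF_bridged/PF_unbridged). Only the most protected core amides will enter the global estimate. Helix-one values will be tabulated separately.

Fifth, a global estimate well below 1.4 kcal/mol will prompt comparisons of line widths, helical chemical shifts and protease sensitivity in helix one.

Support for this expectation is narrow and its mechanism is unproven, so we will apply no fixed discount to the CD value.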